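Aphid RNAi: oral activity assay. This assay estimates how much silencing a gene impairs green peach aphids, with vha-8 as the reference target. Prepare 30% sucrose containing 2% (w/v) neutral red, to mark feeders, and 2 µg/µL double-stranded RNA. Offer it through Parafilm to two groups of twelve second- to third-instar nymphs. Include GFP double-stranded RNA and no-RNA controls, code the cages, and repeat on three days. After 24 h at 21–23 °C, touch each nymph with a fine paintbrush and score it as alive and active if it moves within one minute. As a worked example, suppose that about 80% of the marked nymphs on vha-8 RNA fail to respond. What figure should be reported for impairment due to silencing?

Let's start with what the paintbrush tells us. A nymph that fails to move could be silenced, poisoned or starved, so we need to look at everything it was offered. Neutral red at 2% is 20 mg/mL, or about 70 mM, roughly a hundred times the hundredths of a percent typical of vital staining. It is a membrane-permeant weak base that accumulates in acidic compartments, and at this dose it could well kill or immobilise small nymphs within a day, as well as deter feeding. By scoring marked nymphs, we also select those that took in the most dye.

How much would that matter? If dyed GFP controls showed 10% failure, the corrected effect would be (80 − 10)/(100 − 10), or about 78%. If they showed 70%, it would be 33%, and at 80% it would be zero. At this concentration we should expect substantial control failure, whereas silencing needs time to deplete existing protein as well as transcript. Provided the controls contain the same dye, they will reveal the problem, but a high background leaves little room to measure anything. We also cannot assume that the two injuries are independent, since vha-8 encodes part of the proton pump that acidifies the compartments where the dye collects.

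We should check the RNA's availability too. It supplies about 6 mM phosphate, so the cationic dye is in roughly tenfold excess and could complex or precipitate it, reducing the delivered dose.

So we cannot report 80%, or any figure from this number alone, as impairment due to silencing. Much of it is likely to be dye toxicity. We should repeat with about 0.02% neutral red, confirm against dye-free diet that the controls stay active, and verify transcript knockdown. We can then report the control-corrected impairment relative to marked nymphs on GFP RNA.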